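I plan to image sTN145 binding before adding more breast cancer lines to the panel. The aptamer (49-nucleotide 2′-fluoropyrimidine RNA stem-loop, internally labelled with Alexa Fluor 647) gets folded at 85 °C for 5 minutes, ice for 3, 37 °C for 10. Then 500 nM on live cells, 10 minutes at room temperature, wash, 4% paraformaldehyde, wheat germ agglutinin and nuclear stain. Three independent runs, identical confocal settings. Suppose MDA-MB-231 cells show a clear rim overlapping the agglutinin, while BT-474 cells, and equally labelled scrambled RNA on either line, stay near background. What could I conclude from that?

An aptamer recognises its target through its folded shape, which the heating and cooling steps help establish. Ten minutes on live cells at room temperature allows surface binding with limited uptake, and wheat germ agglutinin outlines the plasma membrane by binding its glycans. The scrambled RNA shows how much signal comes from dye and a charged backbone alone.

Could a bulky dye inside a 49-nucleotide RNA spoil the fold or cover the binding site? That would tend to weaken binding, so it would matter if the cells were dark. A clear rim means that enough labelled molecules still bind. For the dye to create that rim through stickiness, it should also do so on the equally labelled scramble, and probably on BT-474, yet both stay near background. The label therefore does not change the reading.

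I could conclude that labelled sTN145 binds the surface of live MDA-MB-231 cells in a sequence-dependent way, and reproducibly distinguishes them from BT-474 at 500 nM under these conditions. This fits a surface target that is more abundant or accessible on MDA-MB-231. The overlap with agglutinin places the aptamer at the membrane at confocal resolution, though it does not identify the target.

That is enough to expand the panel with the same protocol, keeping MDA-MB-231 as the positive reference, BT-474 as the negative, and the scramble on every new line.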